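Ensilication is meant to let proteins be stored without refrigeration, by growing silica around them. Its standard buffer works for basic proteins but can give almost no powder with acidic ones, probably because they attract silica poorly. Another buffer can rescue them. A standard protocol thus carries assumptions about the material it was developed on.

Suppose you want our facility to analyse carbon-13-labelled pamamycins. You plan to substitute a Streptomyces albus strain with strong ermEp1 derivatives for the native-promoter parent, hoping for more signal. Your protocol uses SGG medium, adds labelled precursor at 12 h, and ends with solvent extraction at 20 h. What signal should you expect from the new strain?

This plan also hands new material a setting that may lie outside its working range. The engineered strain is the counterpart of the acidic protein, and the labelling window is the standard buffer. The parent makes product during those hours, but its replacement may give little or none. You could easily blame the construct or our instrument, having spent your label on a culture that had yet to begin.

Nominally constitutive ermEp1 derivatives can move the onset from around 12 h to around 24 h, with production then lasting days longer. Later transcription is the likely explanation, although the evidence covers few clones.

Before buying label, please send us unlabelled triplicates of both strains, taken every 12 h for at least 96 h, with additional points between 12 and 30 h. Record dry biomass, and use reporters to establish each promoter's timing as well as its strength. Assess operon balance separately by comparing promoter pairs, which can change both total yield and the congener mixture. Then place your labelling window where the congener you want is accumulating.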